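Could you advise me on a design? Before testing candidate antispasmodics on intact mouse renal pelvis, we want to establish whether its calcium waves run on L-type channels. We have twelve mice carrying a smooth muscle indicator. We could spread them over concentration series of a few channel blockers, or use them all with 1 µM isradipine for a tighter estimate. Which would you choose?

Your second design rests the whole attribution on a single compound. When a blocker also suppresses something else that drives the response, its target collects the credit for both, and replication only makes that error more precise. In neuronal dendrites, for instance, some calcium channel blockers shrink the voltage spike too, so the calcium lost probably includes entry through other channels.

Your second contributor is the T-type channel, which isradipine also inhibits. You could end up interpreting every antispasmodic against an exaggerated L-type role.

Take the first design, because dihydropyridines disagree in this tissue. Isradipine at 1 µM wipes out detectable waves, whereas nicardipine at 1 µM preserves their rate and reach. Abolition may involve T-type block, and survival may reflect the less sensitive L-type channel Cav1.3, but neither has been shown directly. As a pilot, give three mice each to isradipine, nicardipine, the selective T-type blocker TTA-A2 and vehicle, stepping the drugs tenfold from 1 nM to 10 µM.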